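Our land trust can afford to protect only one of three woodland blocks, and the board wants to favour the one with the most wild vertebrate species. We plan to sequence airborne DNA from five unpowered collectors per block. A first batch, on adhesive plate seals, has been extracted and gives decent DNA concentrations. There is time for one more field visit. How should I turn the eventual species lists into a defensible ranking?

Before paying for libraries, amplify a few of those extracts and run a gel. Plate seals tend to give multiple non-specific bands, and DNA concentration won't tell you how many species you can recover. Changing kits, altering lysis time or removing inhibitors is unlikely to help. What seals would yield if sequenced is unknown, so I wouldn't base a land decision on them.

Use your remaining visit to resample with dry sterile cotton gauze, extracted with DNeasy Blood & Tissue. Both choices matter. Substituting paraffin gauze or another kit can cost about half the taxa, sometimes more, leaving your ranking to a few chance detections.

1. Fix 7.5 cm squares to decontaminated steel rings, exposed to both settling and windblown particles.
2. Hang more than twelve per block from branches over the same two days. Five may reveal only about half of what a larger effort would find. Freeze them at −20°C afterwards.
3. Extract each square whole, alongside blanks, lysing for one hour without bead beating. Elute twice with 50 µL, incubating for five minutes before the first spin.
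4. Run a mammal primer pair with a human blocker and a general vertebrate pair, since each finds animals the other misses. Start with 40 cycles, adjust until you get clean bands of the expected size, and pool triplicate reactions for sequencing.
5. Tally domestic animals separately. They show up even with weak workflows and can be falsely reassuring.
6. Compare wild taxa per collector and accumulation curves at equal effort, with uncertainty intervals. If the curves are still climbing, add collectors or call the ranking provisional.

Tell the board that a missed species may still be present. This advice also rests on little field evidence, and collector size and mounting may contribute to cotton's advantage. If you can, check it with equal-sized collectors side by side and randomly assigned kits.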